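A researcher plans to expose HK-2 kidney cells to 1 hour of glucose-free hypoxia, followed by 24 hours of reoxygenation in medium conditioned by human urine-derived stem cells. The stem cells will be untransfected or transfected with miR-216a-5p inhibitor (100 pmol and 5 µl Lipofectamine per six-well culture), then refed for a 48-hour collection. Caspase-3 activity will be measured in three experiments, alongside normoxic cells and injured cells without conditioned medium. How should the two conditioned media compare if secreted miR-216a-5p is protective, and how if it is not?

Hypoxia and reoxygenation should raise caspase-3 activity above the normoxic level, and protective conditioned medium should lower it. If secreted miR-216a-5p contributes, inhibiting it should weaken that protection.

Only one set of stem cells receives Lipofectamine, so could the reagent produce the same pattern? It would have to reach the kidney cells at a toxic level or substantially impair the stem cells' secretion. However, 5 µl per well is a routine, usually tolerated dose, and refeeding removes most of it before collection begins. Provided the stem cells remain healthy, it is unlikely to erase protection. A scrambled inhibitor transfection would be the usual confirmation of sequence specificity.

If secreted miR-216a-5p is protective, medium from inhibitor-treated cells should therefore give higher caspase-3 activity than medium from untransfected cells, approaching the injured control if this miRNA supplies most of the benefit. If it is not protective, the two media should give similar activity, both below the injured control if other secreted factors protect, and both near it if nothing does.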